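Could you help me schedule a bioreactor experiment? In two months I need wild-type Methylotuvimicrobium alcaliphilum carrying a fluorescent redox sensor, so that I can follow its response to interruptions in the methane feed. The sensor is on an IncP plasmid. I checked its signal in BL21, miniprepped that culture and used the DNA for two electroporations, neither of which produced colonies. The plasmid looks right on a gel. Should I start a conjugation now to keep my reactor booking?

Your quickest likely fix is to move the plasmid into TOP10 and purify it again. BL21 has Dam but naturally lacks Dcm, and DNA missing that methylation may not transform your organism at all. TOP10 provides both marks. Remaking the DNA takes days, whereas conjugation takes four to five weeks. Avoid JM110 and INV110, whatever success you have had with unmethylated DNA elsewhere.

Next, set up four cuvettes containing the new preparation, an equal mass of the old one, a known replicating vector from TOP10, and no DNA. The old sample is worth including because the evidence is modest and my concern about BL21 comes from its genotype. Try overnight recovery without antibiotic, then select and check colonies by PCR. If only the known vector gives colonies, investigate the sensor plasmid or its preparation.

Meanwhile, ask around for a recipient cured of the native plasmid. That plasmid may compete with IncP vectors, so mating into the wild type is an uncertain fallback. Curing helps conjugation and might help electroporation. Commit to the reactor date once you have a verified, fluorescent clone.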